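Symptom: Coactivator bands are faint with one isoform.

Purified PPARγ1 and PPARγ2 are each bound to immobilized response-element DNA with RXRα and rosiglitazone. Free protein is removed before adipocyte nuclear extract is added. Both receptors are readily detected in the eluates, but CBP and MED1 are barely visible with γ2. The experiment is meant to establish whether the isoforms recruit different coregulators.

The usual first move is to add more γ2, which may weaken the bands further. Recruitment can decline beyond an optimal input, even when the DNA has room and free receptor was discarded. Similar DNA binding does not rule out optima that differ several-fold.

Diagnosis: Test lower amounts as well as higher ones. Prepare twofold dilutions of each heterodimer from 4 µg to about 0.06 µg, plus DNA-only beads. Process all through the final wash with identical DNA, ligand, extract, volume and timing. Detect CBP, MED1, a shared PPARγ epitope and a loading control that binds the beads independently. If CBP strengthens on dilution, the original reaction was overloaded.

Remedy: Give each isoform the smallest input that yields nearly its best CBP signal above DNA-only beads, provided MED1 also recovers well. Add dilutions or higher doses if the best lane is outermost. Compare other coregulators side by side in three independent pulldowns, reporting absolute signal and (signal − DNA-only signal) / receptor remaining after washing.

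Caution: Evidence for overloading is limited, and your series may show only a plateau. Repeat it whenever the extract or template changes.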